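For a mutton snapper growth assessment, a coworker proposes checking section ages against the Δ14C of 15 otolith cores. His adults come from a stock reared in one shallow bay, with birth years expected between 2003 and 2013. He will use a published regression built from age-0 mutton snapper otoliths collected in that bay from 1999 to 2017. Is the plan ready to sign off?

Cores take their radiocarbon from the nursery where a young fish grows. Ages come out too low when a declining reference, such as a coral from elsewhere, runs above what those juveniles record. This regression, though, consists of known-age fish of the same species, from the same bay, across all the expected birth years. It already represents the cores, so a separate offset measurement is unnecessary. He can plot the cores at their count-based formation dates and assess agreement as usual. Sign off the plan as written.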